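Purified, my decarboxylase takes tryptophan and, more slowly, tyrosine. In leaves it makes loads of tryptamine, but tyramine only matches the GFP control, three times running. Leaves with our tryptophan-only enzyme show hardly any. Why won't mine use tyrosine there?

It may well be using tyrosine. Your tryptophan-only enzyme leaves hardly any tyramine, while yours holds it at the GFP level. If both make similar amounts of tryptamine, the tryptophan-only leaves are the better baseline, and yours is above it.

My best bet is that draining tryptophan pulls chorismate away from tyrosine, because tryptophan normally inhibits anthranilate synthase and activates chorismate mutase. Background tyramine falls, and your enzyme makes up the difference. Tryptophan also competes for the active site, and the leaf may convert extra tyramine into conjugates such as feruloyltyramine.

First, measure tyrosine, tryptophan and the feruloyl and coumaroyl amides of tyramine in your existing extracts. Low tyrosine with both enzymes points to supply, while extra amides with yours mean you should count those as product too.

Then infiltrate about 1 mM ring-labelled tyrosine three or four days after agroinfiltration, and harvest at 6 and 24 hours. Put all three constructs on the same leaves, ideally with an inactive mutant of yours. More labelled tyramine and amides than in the controls, at similar tyrosine enrichment, would confirm activity. If there's no difference, assay desalted leaf extract with PLP and each substrate separately to check the plant-made enzyme.

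For more tyramine, coexpress a feedback-insensitive TyrA, which should help with both supply and competition.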